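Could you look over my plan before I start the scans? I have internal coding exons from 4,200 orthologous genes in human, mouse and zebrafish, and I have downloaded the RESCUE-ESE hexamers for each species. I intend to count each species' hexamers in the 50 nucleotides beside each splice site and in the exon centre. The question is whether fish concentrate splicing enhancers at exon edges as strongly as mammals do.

The zebrafish hexamers are what catch my eye. Most are C-rich and A-poor, unlike many verified enhancers, and they favour amino acids avoided near zebrafish exon edges. Since those edges closely resemble mammalian ones, your scan could manufacture a species difference. Dividing by central density would not remove it.

Test all three lists first.

1. Compare the base composition of shared and species-specific hexamers with coding sequence and verified enhancers.
2. Trim exons to whole codons and halve them. At each end, regress amino acid frequency on distance over codons 2 to 34, splitting leucine, arginine and serine into twofold and fourfold blocks.
3. Count each group's codons across all hexamer frames. Calculate (observed − expected) / standard deviation against random sets drawn at genomic codon frequencies.
4. Rank-correlate these scores with the slopes. The result should be negative.

If slopes agree across species but one list has odd composition and a positive correlation, scan everything with the shared hexamers and with the human list. Neither replacement is proven in fish, so repeat step 4 on both beforehand.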